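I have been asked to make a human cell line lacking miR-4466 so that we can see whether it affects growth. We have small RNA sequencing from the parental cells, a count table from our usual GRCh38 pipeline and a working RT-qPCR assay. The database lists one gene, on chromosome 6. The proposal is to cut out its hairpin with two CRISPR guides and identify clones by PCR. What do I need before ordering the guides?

I need to know where this RNA is made. Older assemblies omit most ribosomal DNA (rDNA), and miR-4466 also matches the 5′ external transcribed spacer of that repeat. My deletion would leave hundreds of those copies intact.

First I'll search a telomere-to-telomere assembly with the mature sequence. The annotated hairpin is a poor query, because its flanks may belong to the wrong locus. Each hit is only a candidate.

Next I'll realign the raw reads, keeping multimappers and turning off rDNA filters. For counting, I'll use a compact reference holding one complete rDNA unit of about 45 kilobases, the chromosome 6 locus and housekeeping controls. Signal on that unit pools many copies, so I can't read it as output per copy.

Then I'll compare candidates in strand-specific nascent RNA data, using PRO-cap for starts and PRO-seq for nascent 3′ ends. I want boundaries that fit the small RNA and reads that run beyond the shared sequence. Ribosomal precursor transcription swamps run-on signal in this spacer, so there I need NET-seq prepared with α-amanitin and rRNA depletion. I'll look for reproducible peaks about 50 nucleotides wide with predicted hairpins, and confirm their boundaries in another cell type.

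The fraction surviving deletion should be mature output from other sources divided by total mature output. Copy number won't give me that, since many repeats are silent, and transcription doesn't prove that mature RNA is produced.

The deciding step is therefore to measure mature miR-4466 in sequence-confirmed clones beside parental cells, with a synthetic RNA pool lacking the target as the blank. Depleting Dicer or Microprocessor is no shortcut, because rDNA-matching RNAs can persist regardless.

Results on rDNA origins are mixed between labs, and whether miR-4466 survives this deletion remains open. I'll check our own clones before calling any of them negative or starting growth curves.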